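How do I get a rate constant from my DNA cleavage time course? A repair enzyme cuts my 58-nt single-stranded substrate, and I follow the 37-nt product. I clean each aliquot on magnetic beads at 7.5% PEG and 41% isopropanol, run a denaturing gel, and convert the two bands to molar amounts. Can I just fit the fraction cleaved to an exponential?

That fit would understate cleavage, because your cleanup retains about four-fifths of the substrate but only about a tenth of the product. A half-cleaved sample would look roughly one-eighth cleaved.

Ideally, load quenched aliquots directly. Otherwise, raise isopropanol to at least 51%, where most 37-mer binds: per 25 µl, add 82 µl of beads (20% PEG, 2.5 M NaCl) and 111 µl of isopropanol. For existing data, divide each band by its fractional recovery before fitting. Measure those recoveries using known mixtures in your buffer, since labels and conditions can shift them.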